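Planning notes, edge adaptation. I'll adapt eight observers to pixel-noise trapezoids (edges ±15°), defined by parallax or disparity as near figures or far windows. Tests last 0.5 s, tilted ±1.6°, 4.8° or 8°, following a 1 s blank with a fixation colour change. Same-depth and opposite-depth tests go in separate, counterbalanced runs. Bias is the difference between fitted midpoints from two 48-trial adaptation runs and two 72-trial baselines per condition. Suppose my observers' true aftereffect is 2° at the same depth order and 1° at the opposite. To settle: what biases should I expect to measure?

The first thing I'd check is whether switching depth makes the tests harder to judge and so hides the smaller aftereffect. Your depth conditions run separately, so observers know what is coming, and the colour change gives them a second's warning. Any remaining noise would mainly flatten the psychometric curve without moving its midpoint. To conceal a 1° shift, performance would have to become so poor that even the ±8° tests barely constrained the fit, which is unlikely with a predictable half-second stimulus.

Your test range also has room. Midpoints of 1° and 2° sit near the 1.6° level and well inside 4.8°, so responses bracket both. Assuming a curve with a standard deviation of roughly 3°, 96 adaptation trials locate a midpoint to about 0.6° and 144 baseline trials to about 0.5°. That gives roughly 0.75° of error per observer's bias, or 0.3° across eight people. Doubling the curve's width would raise the group figure to only about 0.4°. The unequal trial counts affect precision without shifting the estimate.

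Decay is the other candidate, since each judgment concerns a stimulus shown 1 to 1.5 seconds after the adaptor. Tilt aftereffects following sustained adaptation generally last many seconds or longer, so with the usual top-ups the loss should be modest. The delay is also identical in both conditions, so it should not create a difference between them.

You should expect to measure about 2° for same-depth tests and about 1° for opposite-depth tests, both repulsive from the adapting tilt, which amounts to roughly 50% transfer. Each group mean will carry a rough measurement error of 0.3° to 0.4°, and their difference about 0.4° to 0.6°, before real variation between observers. Individuals may occasionally show a reversed order, but the design should recover your assumed values on average.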